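Test pBAD18 complementation without arabinose as well as with it

When you complement a glycosyltransferase mutant from pBAD18, the uninduced plasmid can restore secreted exopolysaccharide to the wild-type level, while arabinose induction leaves it at about the mutant level. In this situation, inducing the same construct in the wild type lowers its output about as far. The usual approach, judging rescue from the induced culture and treating the uninduced one as a negative control, then makes the correct gene look wrong.

Promoter leakage probably supplies enough enzyme without arabinose. Why induction lowers output is unsettled. Excess enzyme may interfere with polysaccharide production, but overexpression can also delay growth by hours, so burdened cells may simply have secreted less by harvest.

Whichever is true, judge rescue in two cultures, one with no arabinose and one with 0.2% (w/v). Leave out glucose, which represses this promoter, and use the mutant carrying empty vector as the negative control. Count reproducible rescue without arabinose as complementation, even if it disappears on induction. Keep both cultures for every phenotype you score, because the uninduced plasmid can leave some traits unrescued.

If a new construct rescues poorly when induced, also grow the wild type carrying the gene or empty vector under both conditions. Measure growth and polysaccharide per cell density. If the induced gene lowers either relative to the induced empty vector, failed induced rescue cannot reject the gene. This detects harm without explaining it. With or without harm, use whichever condition rescues the mutant. If neither does, the gene remains undecided, so try intermediate doses or its native promoter.

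The effect is established for one putative glycosyltransferase, EAMY_2231 of Erwinia amylovora, with secreted polysaccharide sampled at a fixed time in minimal medium. Other genes and species may or may not behave this way. Even for this gene, induction does not hide every rescue: lipopolysaccharide banding recovers either way, and binding by some phages recovers only with induction.

Judging from the induced culture is right for a trait that needs induction or tolerates it, and for a tightly repressed construct that gives no rescue uninduced and does no harm induced. When polysaccharide returns without arabinose and falls with it, accept the complementation and leave arabinose out of that assay.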